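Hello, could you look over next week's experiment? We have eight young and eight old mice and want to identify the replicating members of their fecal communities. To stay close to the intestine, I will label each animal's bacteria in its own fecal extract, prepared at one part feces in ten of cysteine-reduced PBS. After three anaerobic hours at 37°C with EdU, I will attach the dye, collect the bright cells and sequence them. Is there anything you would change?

Change the incubation medium, because that extract alone will probably leave you nothing to collect.

Combine each extract with an equal volume of autoclaved, reduced BHI containing hemin, then add washed cells at 1:10 and EdU to 20 µM. This keeps some native material while labeling roughly as well as undiluted broth. The ratio rests on limited mouse work, so check both age groups against pure-broth and clicked no-EdU controls before sorting.

Describe any age difference as a difference in replication potential, since adding broth means you are no longer reproducing intestinal conditions.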